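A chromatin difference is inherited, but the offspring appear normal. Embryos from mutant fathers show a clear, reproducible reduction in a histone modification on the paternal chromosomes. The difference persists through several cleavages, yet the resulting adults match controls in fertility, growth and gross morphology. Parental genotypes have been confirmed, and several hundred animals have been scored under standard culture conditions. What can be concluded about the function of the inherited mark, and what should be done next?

The paternal genotype alters embryonic chromatin, and that alteration survives several divisions, but normal levels of the mark on paternal chromosomes are not required for fertility, growth or gross morphology in this maternal background under these conditions. That is a useful result, best reported with confidence intervals showing how large an effect has been excluded. It leaves open whether the mark has a function. The residual amount may suffice, the maternal chromosomes may compensate, or the embryo may restore it before it matters. It may also simply be a record of transcription in the father's germline.

I would first find out when the difference disappears. Quantify it through later embryogenesis and in the primordial germ cells, normalized to total histone. Recovery before the relevant genes become active would readily explain the normal adults, whereas persistence identifies the tissue to examine.

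Next, ask whether transcription changes. Use polymorphic parental strains for allele-specific RNA-seq at that stage or in that tissue, with at least three or four independent crosses per group. Changes confined to paternal alleles at loci that lost the mark would support a direct effect. Compare genetically identical offspring where possible, since those of mutant fathers also inherit the mutation. The reciprocal cross helps control for this, although it brings maternal effects of its own.

The most informative functional test is to weaken the likely backup. Cross mutant and control fathers to mothers with and without partial depletion of the enzyme that maintains the mark, and look for a defect greater than the two separate effects predict. If this is H3K27me3 in C. elegans, halving the dose may not suffice, as sterility from unmarked sperm seems to need mothers that are both mes-3/+ and fem-2(ts). In that case, include such mothers, feminized at 24 °C, and rear their offspring at 15 °C. Add one or two relevant challenges, such as high temperature or recovery from starvation, chosen beforehand and scored blind. Score the grandchildren too, because an altered germline may only reveal itself in its products.

If expression and the sensitized crosses are also normal, I would stop and publish it as an inherited chromatin difference that development tolerates.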